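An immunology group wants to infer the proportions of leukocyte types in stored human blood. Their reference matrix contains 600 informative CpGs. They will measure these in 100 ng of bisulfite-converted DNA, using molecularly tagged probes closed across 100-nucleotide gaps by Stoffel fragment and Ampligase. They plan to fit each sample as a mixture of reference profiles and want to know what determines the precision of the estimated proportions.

The usual approach is to supply plentiful dNTP on kinetic grounds and buy precision with sequencing depth. Its flaw is that more dNTP can yield fewer insert-bearing circles, and deeper sequencing cannot recover molecules that were never captured.

At marker j, expected methylation is m_j = Σ w_k R_jk, where w contains the cell proportions and R the reference values. With n_j independent captured molecules, sampling variance is m_j(1 − m_j)/n_j. Empty circles and amplification duplicates add nothing to n_j. Precision in w therefore depends on correct capture across many markers.

To favor that, begin with 5–50 nM dNTPs and 16 hours of filling around 50 °C. Consumption is at most 30,000 genomes × 600 targets × 100 bases, or 3 fmol, against 125 fmol in 25 µL at 5 nM.

Since findings vary among labs, verify this by sequencing a grid of 5, 50 and 500 nM against 50 and 53 °C. Maximize markers covered among the high-insert conditions, then count n_j by unique tags. Around half of an unbalanced panel may drop out, so confirm that the remainder still distinguishes every cell type.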